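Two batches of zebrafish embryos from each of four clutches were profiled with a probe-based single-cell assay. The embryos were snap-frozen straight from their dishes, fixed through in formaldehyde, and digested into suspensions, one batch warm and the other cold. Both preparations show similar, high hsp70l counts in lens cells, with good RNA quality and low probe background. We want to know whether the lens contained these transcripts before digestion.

Write the expected count as C = q(N + S), where q is recovery efficiency, N is RNA already present, and S is RNA synthesized during digestion. After normalizing for recovery, warm minus cold equals S(warm) − S(cold). A difference of zero therefore shows only that the added amounts match.

With living cells, both amounts can be positive, because cold can permit heat shock transcription and trigger its own response, although evidence for this is narrow. Finding S then requires another measurement. One supplies 4-thiouridine during digestion, alkylates the RNA, and compares T-to-C conversion rates with those from unlabeled digests and intact labeled animals.

These embryos, however, were frozen and fixed before they met the enzyme. Fixed cells cannot transcribe, so S is zero at either temperature and C = qN. There is no synthesis to label.

Proceed with the ordinary analysis. Sum counts by cell type within each batch, normalize for library size, and compare lens with other cells, treating clutches as replicates. Consistent enrichment can be reported as expression that preceded digestion.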